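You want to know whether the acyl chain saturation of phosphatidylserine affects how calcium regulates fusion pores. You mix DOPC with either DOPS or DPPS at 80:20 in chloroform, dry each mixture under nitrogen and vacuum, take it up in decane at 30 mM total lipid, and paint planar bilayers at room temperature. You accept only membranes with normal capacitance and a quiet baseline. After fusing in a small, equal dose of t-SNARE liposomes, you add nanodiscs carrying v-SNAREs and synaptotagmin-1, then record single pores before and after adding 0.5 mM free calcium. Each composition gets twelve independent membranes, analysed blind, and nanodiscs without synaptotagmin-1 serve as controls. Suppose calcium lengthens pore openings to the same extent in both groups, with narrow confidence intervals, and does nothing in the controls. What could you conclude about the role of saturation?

Twelve independent membranes per group, blind analysis and narrow intervals make it unlikely that noise or expectation has hidden a large difference. The controls tie the calcium response to synaptotagmin-1, so I need not attribute it to calcium acting on the lipids alone. I can trust that the two sets of membranes behaved alike. To say anything about saturation, though, I need to know that one contained DOPS and the other a comparable amount of DPPS.

Painting relies on lipids staying dispersed in decane and passing into the film as it thins. Dioleoyl lipids do this readily at room temperature. DPPS has a chain-melting temperature above 50°C and dissolves poorly in cold alkane, and I am asking the decane to carry 6 mM of it. Mixing in chloroform does not guarantee that it redissolves after drying. It could remain on the vial, form aggregates or stay in the thick rim around the aperture, leaving a bilayer of mostly DOPC. Such a membrane would have normal capacitance and a quiet baseline, so my acceptance criteria would pass it and might even favour it.

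Wouldn't a membrane short of phosphatidylserine lose its calcium response? It might, and the preserved response is some evidence that anionic lipid is present. But 0.5 mM calcium is a strong stimulus, and a reduced amount of phosphatidylserine could be enough for the full effect. Any anionic lipid in the nanodiscs or t-SNARE liposomes could contribute as well. Equal prolongation could therefore arise without synaptotagmin ever meeting much DPPS, and more replicates would only make that misleading agreement more precise.

I would conclude that calcium acts similarly in membranes painted from these two mixtures, and leave the role of saturation open. I cannot tell how much DPPS is missing, so I would next compare the bilayers' surface charge using nonactin conductance, with pure DOPC as the reference. Only if the two carried similar charge would I report that saturation makes little difference at this calcium concentration.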